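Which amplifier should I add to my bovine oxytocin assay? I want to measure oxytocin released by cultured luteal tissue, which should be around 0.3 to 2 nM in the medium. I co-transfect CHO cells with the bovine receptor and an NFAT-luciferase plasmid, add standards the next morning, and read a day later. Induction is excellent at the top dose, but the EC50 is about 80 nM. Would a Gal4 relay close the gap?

Co-transfected cells carry widely varying numbers of plasmids, and their combined curve can make a sensor look over a hundred times less sensitive than it is with an integrated receptor. Adjusting DNA doses moves average expression but leaves that spread, so hold off on the relay.

Move the constitutively expressed receptor into a selectable Sleeping Beauty transposon and deliver it with transposase. Select for about ten days, confirming that untransfected CHO cells die. You can skip cloning and simply transfect your reporter into the surviving pool.

Apply vehicle and 1 pM to 10 µM oxytocin in triplicate for 24 hours, alongside co-transfected and receptor-free cells. Fit four-parameter Hill curves with both plateaus, and compare log EC50 across independent runs. If 0.3 to 2 nM gives graded signals above the vehicle mean plus three standard deviations in your tissue medium, you need no amplifier. If it is marginal, screen clones first.

Evidence for this shift is narrow and copy number is only its likely cause, so let your own pool show how much you gain.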